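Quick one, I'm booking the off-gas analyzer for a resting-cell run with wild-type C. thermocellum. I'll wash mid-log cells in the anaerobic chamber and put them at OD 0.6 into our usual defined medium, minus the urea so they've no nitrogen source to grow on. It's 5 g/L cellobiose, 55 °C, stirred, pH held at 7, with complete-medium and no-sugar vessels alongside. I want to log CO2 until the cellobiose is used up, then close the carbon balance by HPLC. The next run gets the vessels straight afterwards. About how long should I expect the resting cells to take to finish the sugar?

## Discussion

What would the usual estimate be? OD 0.6 is roughly 0.3 g/L of dry cells. At a growing cell's uptake of perhaps 2 g per gram per hour, the sugar lasts about eight hours. Resting cells run slower, so most people would book a day or two.

But could they fail to finish at all? That estimate needs fermentation to continue without growth, and C. thermocellum has an unusual glycolysis. Its phosphofructokinase uses pyrophosphate, and the pathway runs close to equilibrium. Biosynthesis supplies only part of that pyrophosphate, so losing it needn't be decisive. But stopping growth also removes the main ATP demand. With so little driving force, shifted cofactor pools could stall the pathway. Starved cells at 55 °C will also struggle to replace damaged enzymes.

Does anything in the setup rescue them? Holding the pH removes acidification, and 5 g/L of sugar makes too little ethanol to matter. Neither helps with an internal stall. Washing removes nitrogen carryover, and I wouldn't count on any cysteine to sustain growth. I'm assuming your recipe has no ammonium.

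Which account fits better? I lean toward an early burst of CO2 that fades with sugar remaining, though I'm only moderately confident. A flat trace could then look like completion.

So I wouldn't expect a dependable finishing time. The complete-medium vessel should finish within about half a day, but the resting cells may leave much of their cellobiose even after several days. Book 24 hours and stop by the clock. Take timed HPLC samples through to the end, and close the balance on sugar actually consumed, counting residual cellobiose and glucose.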